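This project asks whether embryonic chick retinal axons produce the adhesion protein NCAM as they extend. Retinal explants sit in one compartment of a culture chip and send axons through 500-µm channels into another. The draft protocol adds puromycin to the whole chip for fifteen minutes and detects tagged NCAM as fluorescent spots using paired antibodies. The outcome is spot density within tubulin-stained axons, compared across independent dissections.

The protocol will be amended to label one compartment per chip, always the one holding less fluid. Fast transport could cover these channels within the pulse, so whole-chip labelling cannot distinguish axonal production from delivery.

The primary comparison will be axon-only puromycin against the same treatment after translation inhibition, with immediate fixation. Chips qualify only if their explants remain essentially unlabelled. Parallel chips will receive explant-only puromycin, with both sides imaged to verify labelling and quantify spread into axons. That spread is poorly characterised across proteins and species, so we will report it separately, without subtracting it.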